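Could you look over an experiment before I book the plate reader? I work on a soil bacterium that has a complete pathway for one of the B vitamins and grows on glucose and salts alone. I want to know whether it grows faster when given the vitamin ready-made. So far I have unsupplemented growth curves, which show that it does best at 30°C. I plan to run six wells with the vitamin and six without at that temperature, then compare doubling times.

Add a cooler and a warmer run, because a tie at 30°C would not settle your question. Making a vitamin costs resources without necessarily limiting growth, so a benefit can be invisible at the optimum and substantial elsewhere.

1. Pilot both media at about 23, 30 and 35°C, provided your organism grows at each. This is the most important change.
2. Use vitamin-free ingredients, and wash and heavily dilute the inoculum. If you have a synthesis mutant, confirm that it grows only when supplemented.
3. Allow time for the slower culture: lag + doubling time × log2(target OD/starting OD).
4. Fit ln(blank-corrected OD) against time during exponential growth. Doubling time is ln2/slope.
5. Compare the media within each temperature, and report the temperature and medium with every value.

This advice rests on limited evidence from biotin in Staphylococcus aureus, where cooler growth brings out the benefit. Results differ between laboratories, and your organism may respond under other conditions, so repeat the pilot with independent cultures before drawing a conclusion.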